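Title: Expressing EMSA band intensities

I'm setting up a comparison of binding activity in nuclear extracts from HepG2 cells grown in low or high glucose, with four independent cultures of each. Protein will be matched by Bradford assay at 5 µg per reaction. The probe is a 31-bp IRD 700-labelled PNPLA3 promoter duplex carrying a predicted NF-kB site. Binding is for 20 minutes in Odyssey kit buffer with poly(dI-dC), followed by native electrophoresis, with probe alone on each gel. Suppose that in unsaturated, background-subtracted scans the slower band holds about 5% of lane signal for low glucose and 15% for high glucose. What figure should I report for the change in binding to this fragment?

I want to turn band intensity into fraction bound, so I should check what that relies on. The method grew up with radiolabelled DNA and purified proteins, where the label is small, signals equally whether bound or free, and the binding partner is known. I have a bulky dye and a crude extract. Near-infrared fluorescence is linear in unsaturated scans, and although a nearby protein can alter a cyanine dye's brightness, an end label is usually well away from the site. Any constant brightness factor would also largely cancel between conditions when so little probe is shifted.

Could the extract be binding the dye, or just any DNA? The probe-alone lane cannot tell me. However, the dye is a charged, water-soluble label routinely used with nuclear extracts, and poly(dI-dC) soaks up most indiscriminate DNA binding. To create this difference, a dye-binding protein would have to form a discrete complex that survives electrophoresis and also rise substantially with glucose, which seems unlikely. Some sequence-independent binding is more plausible, but that is still binding to this fragment. It would matter if I attributed the band to NF-kB or the predicted site, which would need wild-type and mutant competitors and a supershift.

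I also need the probe to remain in excess, or depletion would compress the difference. With 95% and 85% still free, it does. Comparing bound-to-free ratios gives 0.176 over 0.053, or about 3.4, so the correction is small and leaves the reading unchanged.

I would report an approximately threefold increase in probe bound per 5 µg of nuclear protein in high glucose, from 5% to 15% of lane signal, with the spread across the four cultures. I would describe it as binding activity towards the PNPLA3 promoter fragment, without assigning a protein or implying a change in affinity.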